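A mock interview before a stony panel is meant to set volunteers brooding, so that psychologists can test ways of preventing it. Repeat it weeks later and pulses still race, but brooding scarcely rises and may fall, possibly because the novelty has gone. Anyone judging from that second visit would think the interview had little power over thought. A familiar challenge can be a poor guide to an unfamiliar one, and cell biologists face a version of this.

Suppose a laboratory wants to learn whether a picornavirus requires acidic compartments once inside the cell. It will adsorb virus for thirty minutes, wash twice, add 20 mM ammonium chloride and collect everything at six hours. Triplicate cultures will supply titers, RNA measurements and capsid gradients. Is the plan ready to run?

All three readouts share one history of exposure, and prior exposure can blunt a response. When viral growth accelerates, these cells will be the returning volunteers, hours into their acquaintance with the drug. The resemblance implies no common mechanism, but it warns that reassuring numbers could conceal a vulnerable stage.

The plan needs more arms. Ammonium chloride can leave final yields normal when present throughout, yet sharply lower titer, RNA and capsids when introduced during exponential growth. The laboratory should locate that rise and begin treating fresh cultures before, during and after it, about an hour apart, with one harvest time. Acidification can be called dispensable only if these additions also do nothing while vesicles are demonstrably neutralized.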